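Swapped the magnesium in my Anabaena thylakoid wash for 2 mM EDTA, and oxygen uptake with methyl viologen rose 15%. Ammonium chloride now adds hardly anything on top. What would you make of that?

Most likely the EDTA has uncoupled your thylakoids by releasing the F1 part of ATP synthase. Magnesium helps hold F1 on the membrane, and without it protons escape through the exposed Fo channel. Electron transport speeds up, and ammonium chloride has little gradient left to collapse.

A 15% rise is modest, though, so compare both preparations with 5 mM ammonium chloride, at equal chlorophyll, in both your usual and saturating light.

- If the magnesium-washed membranes also gain only about 15% even in saturating light, the EDTA has removed what little control there was. Cyanobacterial thylakoids are often leaky as isolated, and fresh membranes broken gently after lysozyme treatment in 0.5 M sucrose should do better.
- If the EDTA-washed membranes lag mainly in weaker light, suspect antenna loss. EDTA also removes phycobilisomes, so reduced light capture can cancel much of the uncoupling gain. Check whether halving the light nearly halves the rate, and compare phycocyanin per chlorophyll, since the loss at 2 mM is uncertain. Use a brighter lamp, or add purified phycobilisomes to both preparations in magnesium buffer until rates stop rising. More EDTA alone is unlikely to help.
- If the magnesium-washed membranes run much faster than the EDTA-washed ones even in saturating light, the wash has also cost you electron transport capacity, probably through damage to oxygen evolution or loss of plastocyanin or cytochrome c6. Try 5 mM CaCl₂ and a few micromolar cytochrome c6 separately to see which helps.

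The quickest test for open Fo channels is to incubate the washed membranes with about 20 to 50 µM DCCD for ten minutes, alongside a solvent control. Blocking Fo should slow oxygen uptake and restore stimulation by ammonium chloride. Titrate it, since excess inhibits electron transport. If it doesn't restore control, suspect general membrane damage, and check the concentrated wash for the F1 beta subunit by immunoblot.

Assay everything in the same buffer with 5 to 10 mM MgCl₂, and include 1 mM azide, because simply washing away catalase can raise net oxygen uptake with methyl viologen.

If you wanted uncoupled membranes, this wash is probably doing the job. If you need ATP synthesis, return to magnesium, and save the EDTA supernatant, since adding it back concentrated with magnesium may partly recouple this batch.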